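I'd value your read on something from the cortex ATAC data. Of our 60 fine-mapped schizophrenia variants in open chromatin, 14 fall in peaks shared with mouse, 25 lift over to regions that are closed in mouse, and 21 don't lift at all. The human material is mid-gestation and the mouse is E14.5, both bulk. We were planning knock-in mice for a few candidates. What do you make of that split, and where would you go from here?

The split looks unsurprising for human and mouse, where distal elements turn over quickly. The 14 shared variants are your best knock-in candidates, but I wouldn't call the other 46 human specific yet.

The 25 closed regions are the least certain group. E14.5 is developmentally earlier than human mid-gestation, which is closer to late embryonic or newborn mouse, and bulk tissue can hide peaks from minority cell types. Check them in ENCODE forebrain ATAC from E15.5 to P0 and in developing cortex single-cell data, looking at signal as well as peak calls. Any that open later can join your shortlist.

For the 21, retry liftOver with minMatch 0.1 on about 200 bp around each variant, since the default 0.95 is too strict across species. Keep those that map back to the starting locus. No threshold recovers a region the chains lack, and different aligners miss different regions, so look up the remaining failures in an independently built multiple alignment such as Ensembl EPO (UCSC's multiz reuses the same pairwise alignments). For any it places, confirm flanking gene order and check mouse accessibility on a matching assembly. Call a region non-alignable only if both fail, and inspect those for repeats, primate insertions or rodent deletions.

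Then rank candidates by fine-mapping probability, evidence for an allelic effect, and a credible target gene with a mouse ortholog. Allelic imbalance in your own ATAC reads is a cheap first look if you have heterozygous donors and correct for mapping bias. Fetal brain QTLs and chromatin contacts help with targets. Before ordering mice, I'd test the best five to ten in human iPSC-derived cortical cells, using CRISPRi to confirm the gene and allele editing to test the variant.

A single-base knock-in makes sense where the element is active in the same cell type and the surrounding motif is conserved. Check which allele mouse carries, as it may already have the risk base. Where the sequence has diverged, humanize the whole element and make both risk and non-risk lines. For elements with no mouse match in either alignment, I'd stay with human neurons or organoids, or use a transgenic reporter for activity in vivo. Power any mouse study for a modest expression change in the relevant cells, because one common variant is unlikely to alter behavior.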